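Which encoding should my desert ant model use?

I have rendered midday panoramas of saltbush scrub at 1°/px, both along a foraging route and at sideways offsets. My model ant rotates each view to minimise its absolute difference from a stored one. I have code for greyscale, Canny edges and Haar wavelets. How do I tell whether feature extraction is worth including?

Most people would first compare against raw greyscale, but bright sky handicaps it, probably by making nearby silhouettes dominate the match. Edges and wavelet details get sky removal for free.

Zero the sky in stored and current views, leaving other intensities alone, and confirm that skyline contrast drops. At your resolution, that can take pixels from roughly worst to matching edges and beating wavelets. Keep feature extraction only if it beats this baseline. Also try 0.5°/px, since wavelets gain from fine detail rather than smoothing. Evidence across habitats is thin, so check your own ranking.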